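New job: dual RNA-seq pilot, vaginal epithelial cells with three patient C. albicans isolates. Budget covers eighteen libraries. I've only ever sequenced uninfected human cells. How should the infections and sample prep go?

I'd use one time point, with three independent infections per isolate (nine libraries), three matched uninfected controls, and each isolate alone in the same medium in duplicate (six). Those last controls separate responses to epithelium from responses to medium.

Grow VK2/E6E7 or A431 cells to confluence in six-well plates. Add washed yeast from overnight 30°C YPD cultures at an MOI of 1 in serum-free, phenol red-free RPMI-1640, and harvest at six hours. Avoid serum-free DMEM, where many vaginal isolates barely filament even though SC5314 does, so you could miss the responses to hyphae and candidalysin. If damage responses matter more, use 24 hours and an MOI nearer 0.01. Keep parallel wells for microscopy and LDH. Before making libraries, check that all three isolates form hyphae and that uninfected cells tolerate RPMI, especially if you choose VK2/E6E7.

The big change for you is extraction, because ordinary lysis leaves Candida largely intact. Remove the medium, add TRIzol, scrape thoroughly and bead-beat with 0.5 mm zirconia beads for about four 30-second bursts, icing between them. Follow with column cleanup and DNase, aiming for a RIN above 8. Treat every sample identically. Doubled rRNA peaks are normal in mixed samples.

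Stranded poly(A) libraries capture both organisms. Budget about 50 to 80 million read pairs for infections, 25 million for host alone and 10 million for fungus alone, and map to a combined reference.

Fungal reads may be only a few percent, so rehearse the extraction and sequence shallowly first. If you won't reach roughly two million fungal reads per infection, sequence those libraries deeper.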